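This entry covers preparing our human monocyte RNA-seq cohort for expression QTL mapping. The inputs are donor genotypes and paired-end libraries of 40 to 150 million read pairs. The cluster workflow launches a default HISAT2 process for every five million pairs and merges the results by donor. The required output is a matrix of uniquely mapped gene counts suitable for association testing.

1. Record the number of aligner processes per donor. Each learns its own splice sites, which seem chiefly to reveal additional placements. Dividing a library therefore lets some multimapped reads into the matrix as unique.
2. Align one typical library unsplit, in 8 chunks and in 30. This covers our range. Do not extrapolate linearly, because the effect grows more slowly than the chunk count.
3. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Alignment rate is too insensitive to serve as the check. Allow for a percent or two more unique reads and roughly a tenth fewer secondary alignments. These guides have little validation, but reversed or much larger shifts deserve investigation.
4. Compare gene counts, mismatch rates and the positions of unique reads matched by name and mate. Totals can conceal reads moving between loci.
5. Produce the final matrix using the same small number of multithreaded processes for every donor, ideally one. This limits spurious uniqueness and keeps processing differences out of the association tests.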